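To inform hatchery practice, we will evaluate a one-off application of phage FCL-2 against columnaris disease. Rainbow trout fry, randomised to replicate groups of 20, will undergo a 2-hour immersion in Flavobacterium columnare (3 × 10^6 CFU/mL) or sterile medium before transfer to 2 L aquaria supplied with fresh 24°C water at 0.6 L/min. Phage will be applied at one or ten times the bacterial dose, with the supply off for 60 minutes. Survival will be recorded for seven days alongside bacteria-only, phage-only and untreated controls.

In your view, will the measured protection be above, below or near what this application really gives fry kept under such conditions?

Your readout responds to whether fry develop lethal disease, so I first considered how long the phage has to act. At 0.6 L/min through 2 L, residence time is about 3.3 minutes, and roughly 99% of free phage will be gone 15 minutes after flow resumes. Protection must therefore come mostly from phage that reaches bacteria or mucus during the static hour, and from any later replication on the fish. That may limit the benefit, but fry given this one-off treatment under flow would experience the same washout. It belongs to the application you are evaluating and doesn't cause an underestimate.

Something besides phage killing could also shift survival. The hour without flow could lower oxygen or prolong contact with shed bacteria, and material in the phage preparation could stress the fish. These effects should be small beside a two-hour challenge at your dose. Giving every group the same pause balances the first two, and your phage-only group will reveal harm from the preparation. Because you are counting surviving fish, there is also no opportunity for phage carried into a sample to mimic success, as it can when plating bacteria. If the phage did nothing, treated fry would die along the same curve as the bacteria-only group, while unchallenged fry stayed healthy. Columnaris progresses quickly at 24°C, so seven days should capture most deaths, including modestly delayed ones.

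I expect the measured protection to be near what this application really gives fry under these conditions, at either dose, whether that benefit proves large or small.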